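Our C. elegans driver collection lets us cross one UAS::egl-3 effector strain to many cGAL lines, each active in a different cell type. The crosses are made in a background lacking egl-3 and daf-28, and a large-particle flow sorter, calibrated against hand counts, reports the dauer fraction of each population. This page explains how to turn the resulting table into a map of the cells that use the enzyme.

1. Include intestinal and muscle drivers alongside the neuronal ones. A driver restricts where a convertase is made, but the protein may be secreted. A hit can therefore come from cells with no detectable substrate, and intestine may score as well as neurons.

2. Run siblings lacking the transgenes, plus driver-only and effector-only controls. An apparently irrelevant driver is an unreliable blank.

3. Convert dauer fractions to (M − T)/(M − B), using the double mutant for M, driver-plus-effector animals for T, and daf-28 alone for B. Measure expression before ordering the hits, because driver strength can affect the order.

4. Validate drivers with a cell-bound effector, so that stray expression is not mistaken for action at a distance.

5. Repeat the panel for each new phenotype. Distant rescue has little evidence behind it, and results vary among laboratories for unknown reasons. Complete rescue from just one neuron class is common.

6. Enter a tissue on the map as required only after removing the native gene there increases dauers. Confirm with single-copy rescue. This step matters most, since amplified expression may let an unneeded tissue substitute.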